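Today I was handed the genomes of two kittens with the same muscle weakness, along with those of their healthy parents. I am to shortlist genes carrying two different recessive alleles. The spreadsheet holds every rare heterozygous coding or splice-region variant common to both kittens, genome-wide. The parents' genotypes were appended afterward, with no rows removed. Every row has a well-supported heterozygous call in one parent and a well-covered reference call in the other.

A quick parental filter would wrongly drop a gene if one of its alleles had been missed in a parent, as can happen beside repeats. That would leave a variant present in both kittens but called in neither parent, and I would need to inspect the parents' reads. My sheet was built from the kittens alone, though, and every row already has a clear parental source. Nothing here can be lost that way. I will apply the ordinary filter, keep genes with one paternal and one maternal variant, and rank them by predicted effect.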